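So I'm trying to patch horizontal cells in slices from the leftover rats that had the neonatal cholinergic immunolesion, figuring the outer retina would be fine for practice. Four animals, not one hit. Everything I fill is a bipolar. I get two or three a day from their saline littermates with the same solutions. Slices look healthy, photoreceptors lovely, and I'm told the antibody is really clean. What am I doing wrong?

Probably nothing, given your success in littermates. The horizontal cells may be missing. A neonatal starburst immunotoxin can deplete them as severely as its target while photoreceptors look normal, though this may vary with conjugate and species. Clean staining shows binding in fixed tissue, whereas killing depends on uptake and vulnerability in living cells. If the toxin was 192 IgG-saporin, it could also hit other cells expressing its target, p75, during development.

Before patching more, stain lesioned and saline retinas together for calbindin, ideally as whole mounts, and count horizontal cells at matched eccentricities. Fixed leftover slices will give a quick first look. Confirm any loss with a second marker, since reduced expression can mimic death. If the cells are present, check for displaced somata and adjust your aim.

Practice on saline or untreated rats meanwhile, and tell whoever owns the lesion study, since they should survey every layer in vertical sections before attributing effects to starburst loss.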